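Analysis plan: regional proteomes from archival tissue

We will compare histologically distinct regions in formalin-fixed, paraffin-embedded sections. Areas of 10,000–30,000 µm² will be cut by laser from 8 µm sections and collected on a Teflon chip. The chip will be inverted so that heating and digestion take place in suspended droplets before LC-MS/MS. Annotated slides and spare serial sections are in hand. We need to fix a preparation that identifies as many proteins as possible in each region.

The usual approach would be a few microlitres of concentrated buffer with dodecyl maltoside (DDM) to prevent adsorption. In droplets hanging from Teflon, however, identifications tend to be highest without DDM and to fall as it is added, with no optimum at a low dose. There is probably little adsorption to prevent, and detergent weakens the surface tension supporting the droplet. We will therefore omit it.

1. Cover each region with 13 µL of 25 mM triethylammonium bicarbonate (TEAB) in water. If collecting into buffer, allow for evaporation by starting with 15 µL and finishing within 40 minutes.
2. Invert the chip over a prechilled 96-well plate, enclosing each droplet in a humid well.
3. Heat on a 90 °C block, lid off, for 40 minutes, then cool for five. Confirm that droplets remain suspended and have lost only about 1 µL.
4. Add 2.5 µL of trypsin/Lys-C at 10 ng/µL.
5. Digest in the hanging droplet for one hour at 37 °C. Digesting on the C18 tip can cost about half the identifications.
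6. Add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
7. Search without fixed cysteine alkylation.

The evidence for omitting DDM is narrow and other laboratories' results are mixed, so we will first check it on spare sections. We will compare 0%, 0.02% and 0.2% DDM using at least five matched regions each, search the conditions separately, and assess identifications, coefficients of variation and missed cleavages. Reagent and empty-membrane blanks will accompany them, since background can yield several hundred protein groups. The decision will apply only to this chip format.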